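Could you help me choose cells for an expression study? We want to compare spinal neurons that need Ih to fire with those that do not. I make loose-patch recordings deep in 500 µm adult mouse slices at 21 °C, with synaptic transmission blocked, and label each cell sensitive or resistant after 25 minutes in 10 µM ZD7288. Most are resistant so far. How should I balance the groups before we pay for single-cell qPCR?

Fix the labels before balancing the groups. In slices like yours, Ih may take 70–90 minutes to disappear almost entirely. Your resistant group probably includes dependent cells that were only partly blocked, which would blur any expression difference.

Start by following the current itself in a few voltage-clamped neurons, matching your depth, temperature and flow. Step from −60 to −130 mV for 1.5 seconds and subtract instantaneous from steady-state current. Your exposure is the time at which 1 − I(t)/I(baseline) settles close to one. This is worth doing because support for my estimate is slim.

Until you have that curve, give each fresh slice 90 minutes of ZD7288 under continued synaptic blockade. Call a cell sensitive if its rate over minutes 85–90 is at most 20% of its rate in synaptic blockers alone. Include vehicle cells held equally long, since both firing and RNA can deteriorate. Treat your existing resistant cells as unclassified, and remember that sensitivity could partly reflect the drug's actions on other channels.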